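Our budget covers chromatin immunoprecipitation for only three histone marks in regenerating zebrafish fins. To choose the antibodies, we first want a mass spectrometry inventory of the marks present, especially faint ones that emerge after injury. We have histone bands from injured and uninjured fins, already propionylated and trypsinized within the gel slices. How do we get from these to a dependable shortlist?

A mark reaches the shortlist only if its peptide gives a detectable peak, so consider how that peak arises. Trypsin creates free N-termini, which are then capped with phenyl isocyanate (PIC). If a fraction f of a peptide amount N reacts, the labeled peak scales with f × N. The remainder appears at another mass and retention time. When N is small, a low f can erase a candidate.

The fraction depends on reagent concentration, time and pH. The PIC concentration in mM is approximately 92 × stock percentage × added volume ÷ total volume. Thus the in-solution recipe, 3 µl of 1% stock in 13 µl total, supplies about 21 mM, and its 60-minute reaction under-labels gel extracts. Carryover might consume PIC, although this is untested. Waiting cannot replace spent reagent, so time alone is no assured remedy.

Therefore, raise both. Extract without formic acid and buffer to pH 8.5. In a hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile per 10 µl, giving about 105 mM, and hold at 37 °C for 90 minutes.

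Only one laboratory's optimization supports these settings. Before choosing antibodies, search with N-terminal PIC as a variable modification and inspect the unlabeled signal.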